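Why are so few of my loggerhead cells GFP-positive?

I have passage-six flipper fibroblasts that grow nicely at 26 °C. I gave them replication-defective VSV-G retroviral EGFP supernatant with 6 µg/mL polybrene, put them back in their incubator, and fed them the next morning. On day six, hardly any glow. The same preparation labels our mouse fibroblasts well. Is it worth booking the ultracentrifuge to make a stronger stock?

Best answer: Try a warmer infection before concentrating anything. Your turtle incubator suits the cells but handicaps the vector, possibly because its enzymes need mammalian temperatures. Repeat the same mixture, with your usual biosafety level 2 precautions, for 16 hours at 37 °C. Then swap in fresh medium and move the plate back to 26 °C. Loggerhead fibroblasts tolerate that brief warming. Something like a third may turn green, although that estimate has little evidence behind it. Check against a plate infected at 26 °C, counting on days three and six.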